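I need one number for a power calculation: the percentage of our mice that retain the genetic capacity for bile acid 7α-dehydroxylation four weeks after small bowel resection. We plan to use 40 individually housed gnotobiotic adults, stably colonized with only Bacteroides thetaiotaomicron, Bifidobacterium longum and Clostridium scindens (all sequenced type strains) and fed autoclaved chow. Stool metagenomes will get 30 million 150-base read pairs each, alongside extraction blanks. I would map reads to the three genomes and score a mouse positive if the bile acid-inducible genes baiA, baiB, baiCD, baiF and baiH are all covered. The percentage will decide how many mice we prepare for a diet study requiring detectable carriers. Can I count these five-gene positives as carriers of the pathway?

The inference is that five marker genes establish the presence of a whole pathway. In a conventional gut community that can fail, because related enzymes attract misleading matches and the genes may come from different organisms. The panel also omits baiE, which encodes the essential dehydratase.

Here, however, there are only three sequenced strains, and only C. scindens has the pathway. Mapping 150-base paired reads against all three genomes should readily distinguish its bai genes from distant homologues in the other two. Its type strain carries the complete pathway, with baiE in the same operon, between baiCD and baiF. A false positive would require a mutant that had lost an unscored gene, retained all five markers and displaced the intact population within weeks. That is too remote to affect a power calculation.

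Resection could reduce C. scindens enough to hide it. Thirty million pairs provide 9 billion bases, so a roughly 4 Mb genome making up just 0.1% of reads would receive about twofold coverage, or several read pairs per gene. Detection would become unreliable near 0.01%, but the diet study requires detectable carriers, so excluding trace colonization suits its purpose. Extraction blanks address contamination, and individual housing prevents cage mates from reseeding one another.

Gene presence would not establish expression or secondary bile acid production, but the requested quantity is genetic capacity. Forty mice give a 95% interval of about 15 percentage points either way at worst, which is ordinary, usable precision for planning animal numbers.

In this defined community, the five-gene positives can be counted as carriers of the pathway. Proceed as planned.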